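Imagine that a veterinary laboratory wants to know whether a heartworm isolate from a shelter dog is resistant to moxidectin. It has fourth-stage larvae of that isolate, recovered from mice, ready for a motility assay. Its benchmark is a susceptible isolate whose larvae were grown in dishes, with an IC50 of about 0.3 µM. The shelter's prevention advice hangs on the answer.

Test only around that benchmark, and even susceptible worms could look resistant. Dish-grown larvae move but are stunted, whereas mouse-reared larvae can need tens of micromolar for paralysis. So keep one dose at 0.3 µM and climb two to three logs, through 3, 10, 30, 60 and 100 µM, provided the drug stays dissolved. Check that responses cross 50% before quoting an IC50. The gap is only roughly known, so run the susceptible isolate from mice too. A high paralysis IC50 alone cannot tell the shelter that prevention will fail.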